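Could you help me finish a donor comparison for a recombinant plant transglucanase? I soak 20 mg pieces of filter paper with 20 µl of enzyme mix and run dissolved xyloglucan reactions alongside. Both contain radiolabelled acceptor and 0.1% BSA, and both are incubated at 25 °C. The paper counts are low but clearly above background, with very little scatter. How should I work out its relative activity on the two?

Counts like these arise when enzyme meets a donor chain and transfers part of it onto your acceptor. In solution, it moves freely between chains. On paper, it probably sticks and reaches only a few, and 0.1% BSA may do little to prevent that. Your paper counts could therefore be precise but far too low.

Start by making mixes with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA. Test each on both donors, keeping your loading and temperature. Look for paper counts increasing while xyloglucan counts barely move. An increase in both suggests that BSA is stabilising the enzyme.

Next, find out how much the paper holds back. For each mix, omit acceptor, incubate on paper overnight in a humid box, and elute into buffer for about six hours. Assay on xyloglucan, then calculate:

Recovery = eluted activity / activity of enzyme treated identically without paper.

Better recovery with more BSA supports sticking.

Quote your ratio, with its BSA concentration, where paper activity first approaches its maximum. If enzyme is scarce, begin at 3%, a provisional figure based on one enzyme.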